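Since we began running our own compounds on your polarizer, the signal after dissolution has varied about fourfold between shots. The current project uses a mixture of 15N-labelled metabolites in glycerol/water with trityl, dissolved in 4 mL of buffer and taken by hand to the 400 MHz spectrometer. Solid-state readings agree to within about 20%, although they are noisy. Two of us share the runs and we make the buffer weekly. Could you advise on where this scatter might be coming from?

The hand transfer is the likeliest source, since 20% in the solid cannot explain a fourfold spread and 15N can relax within seconds at low field. Start by sorting your existing runs by operator, transfer time and buffer batch, then consider these causes in order:

- If signal follows the operator or delay, standardize the route and timing and use a magnetic carrier of at least 10 mT. Avoid pausing near steel or in weak-field spots.
- If it follows the buffer, suspect pH or trace metals, both of which affect 15N relaxation. Use one degassed batch with 0.1 mM EDTA, frozen in aliquots, and measure pH after every shot, because the metabolites may overwhelm the buffer.
- If recovered volume or colour varies, suspect incomplete dissolution. Check the cup for residue and keep the sample size and firing pressure fixed.

Your mixture provides a useful test. Changing peak ratios point to relaxation or pH, whereas all peaks scaling together suggests concentration, tube filling or bubbles. Trityl absorbance in any saved samples will show how much material arrived.

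Next, run three shots with one operator, one buffer and the carrier. If the scatter persists, try a few with carbon-13 pyruvate to test the hardware. Adding a long-lived reference such as 15N-choline would also help you spot bad shots in future.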